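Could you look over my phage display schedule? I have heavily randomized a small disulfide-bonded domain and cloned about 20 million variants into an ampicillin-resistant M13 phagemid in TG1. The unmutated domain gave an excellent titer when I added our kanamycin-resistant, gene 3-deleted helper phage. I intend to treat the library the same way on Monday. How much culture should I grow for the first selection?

Your only titer comes from the unmutated domain. A superinfected library can yield several logs less, possibly because phagemids encoding harmful variants reinfect producer cells through F pili. That explanation is unproven and the evidence is narrow, so first superinfect small cultures of parent, library and an equal mixture. If the library yields well, keep your schedule. A mixture far below half the parent's titer means the library suppresses other cells.

If the library yields poorly, change the producer:

1. Transform F-negative DH5alpha with helper DNA, since helper phage cannot infect it, and make the cells electrocompetent.
2. Purify the plasmid pool from TG1 grown without helper and electroporate it into those cells. Sixty million transformants retain about 95% of equally abundant clones.
3. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
4. Titer the supernatant on TG1. At 10^10 colony-forming units per mL, just 1 mL supplies 500 copies per clone.

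Recover each selection in TG1, purify the plasmids and electroporate the producer again.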